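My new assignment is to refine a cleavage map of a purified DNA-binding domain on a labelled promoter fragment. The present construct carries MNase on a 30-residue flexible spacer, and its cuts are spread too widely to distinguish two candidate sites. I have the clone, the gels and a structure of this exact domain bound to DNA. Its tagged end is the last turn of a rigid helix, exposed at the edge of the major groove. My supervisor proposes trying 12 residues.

Would anything besides the spacer govern where this nuclease goes? Trimming can kill cleavage when an intervening domain keeps the attachment point far from DNA, and it achieves little after a long disordered tail. Here the attachment point is rigid and already at the groove, so the spacer really is the main source of play. I will make the 12-residue construct as proposed. Then I will digest the same fragment with old and new proteins, with and without calcium, and compare the spread of bands to see how much it narrows.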